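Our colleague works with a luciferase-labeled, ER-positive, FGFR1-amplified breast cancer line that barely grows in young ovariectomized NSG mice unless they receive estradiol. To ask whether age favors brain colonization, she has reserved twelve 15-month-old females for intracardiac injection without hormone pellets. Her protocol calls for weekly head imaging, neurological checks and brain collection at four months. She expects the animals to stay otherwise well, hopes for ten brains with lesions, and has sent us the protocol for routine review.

The line's need for estradiol was established in young mice, and these mice are over a year old. That requirement depends on the host. Aged mice can support a line like hers throughout the body as well as in the brain, without supplementation and even after ovariectomy. She should expect extracranial tumors in most or all animals, and her protocol would overlook them until the mice became ill.

The essential revision is to image head and body separately and add humane endpoints for systemic burden, including weight loss, labored breathing and impaired movement. Several months is a sensible duration, since brain disease advances more slowly than in young supplemented mice, but body tumors may force earlier collection.

She also needs groups that separate age from hormone status. These are young ovariectomized mice with and without estradiol, and aged mice with and without ovaries. Any later knockdown should be tested in each host, because a dependency confined to the brain in young supplemented animals can be systemic in old ones.

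Twelve mice are too few. For k affected survivors, she should inject N = k/(s × p), where s is survival and p is incidence among survivors. Allowing for roughly a third to die of age-related causes, provisional values of s = 0.65 and p = 0.8 give 20 mice for ten affected brains on average, or 25 for 90% assurance. The evidence behind these values is thin and mostly concerns one line, so an aged pilot should check both, along with the tolerability of any planned drug.

Finally, she should require signals to rise over time above a tumor-free mouse's background, count parenchymal lesions blind in spaced brain sections, and examine organs ex vivo. Growth after ovariectomy would not prove complete estrogen independence, because other tissues still make estrogen.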